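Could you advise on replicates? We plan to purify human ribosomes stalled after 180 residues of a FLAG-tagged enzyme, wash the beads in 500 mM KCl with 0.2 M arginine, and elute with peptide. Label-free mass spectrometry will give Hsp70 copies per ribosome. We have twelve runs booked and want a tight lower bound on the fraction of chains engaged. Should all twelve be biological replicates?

Before dividing up the runs, notice that you will measure a whole particle and assign the result to one part. Anything attached nearby then enters the total, and replication only makes the inflated figure more precise. Physical chemists face this when nanoparticles settle onto an oil-water interface: their instrument registers the sediment's stiffness as though it came from an adsorbed film.

Your chain's neighbour is the ribosome. Any Hsp70 held there will be scored as engagement, so your supposed lower bound could exceed the chain binding in the sample, possibly by the entire amount.

A stringent wash can probably create chaperone sites as well as empty them. Yours can remove most of the 40S subunit, and residual Hsp70, around 0.2 per ribosome, appears to bind the uncovered protein eL24. The evidence is limited to one nascent protein, so test yours.

Spend nine runs on three chain lengths in triplicate, spanning unfolded and folded states. In each, compare small-subunit abundance with the large-subunit mean. Use the other three for crosslink mapping, with 1 mM DSBU for an hour at 25 °C in arginine-free buffer, and confirm that the chain yields links. Estimate engagement only if occupancy varies with length and Hsp70 links to the chain.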